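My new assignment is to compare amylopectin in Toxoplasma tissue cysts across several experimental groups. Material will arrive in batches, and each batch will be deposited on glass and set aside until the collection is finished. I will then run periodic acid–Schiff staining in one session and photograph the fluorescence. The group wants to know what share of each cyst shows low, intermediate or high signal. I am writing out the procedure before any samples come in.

Those shares depend on brightness thresholds, so anything that dims a slide changes my answer. That makes preservation the first thing to settle.

I would naturally reach for alcohol to keep a storage sugar from leaching. Amylopectin is like starch, though, and stays put in water. Cysts fixed and left in methanol at −20 °C come out fainter than those given paraformaldehyde and buffer. I could still see trends, but pixels would slip into lower bins and understate the stores. My procedure will be as follows.

1. I will give every batch 30 minutes in 4% paraformaldehyde made in phosphate-buffered saline (PBS).
2. The slides will then sit in PBS at 4 °C. Anything fixed differently stays out of the pooled data.
3. The night before staining, I will leave one slide at room temperature with 10–25 units of amyloglucosidase in citrate buffer at pH 4.6, and another with buffer alone. Digestion should remove most of the signal.
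4. After three tap water washes, I will time exactly 5 minutes in 0.5% periodic acid and exactly 10 minutes in the dark in Schiff reagent diluted 1:10 with tap water. Ten washes follow, and then fluorescein-conjugated Dolichos lectin to mark the walls.
5. I will set one red-channel exposure below saturation and capture the central optical section of roughly 30 random cysts per group.
6. Starting from 8-bit cutoffs of 10, 25 and 50, I will adjust the bins to my histograms once. Each share is the bin's pixel count divided by all pixels in that cyst.

Some things remain uncertain. The methanol effect has only qualitative support, and it is unclear whether fixation or storage causes it, so I will avoid methanol at both stages. I also don't know how long slides last in PBS. Sister slides stained after short and long waits will show whether age could pass for a group difference.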